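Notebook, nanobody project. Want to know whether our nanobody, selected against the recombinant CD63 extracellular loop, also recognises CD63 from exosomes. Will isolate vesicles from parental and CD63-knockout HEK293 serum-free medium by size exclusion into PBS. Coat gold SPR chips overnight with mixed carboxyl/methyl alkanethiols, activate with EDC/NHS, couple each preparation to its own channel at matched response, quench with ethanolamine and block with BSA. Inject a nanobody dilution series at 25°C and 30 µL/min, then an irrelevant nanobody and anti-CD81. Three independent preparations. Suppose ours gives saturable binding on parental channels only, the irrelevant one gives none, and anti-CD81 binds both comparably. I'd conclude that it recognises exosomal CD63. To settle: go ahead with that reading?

What else could make a nanobody bind parental vesicles but not knockout ones? My first thought is unequal loading. Matched coupling response means similar mass, which need not mean similar vesicle numbers, since size exclusion can carry along other material. However, serum-free medium removes most of the lipoprotein burden, and comparable anti-CD81 binding shows that both channels carry accessible vesicle membrane. A modest loading mismatch would hardly turn saturable binding into none.

Next I consider the surface. Methyl-terminated thiols could adsorb protein or deform vesicles, and amine coupling could modify lysines in the epitope. Both preparations undergo the same chemistry, though, and the irrelevant nanobody checks for general stickiness. Stickiness peculiar to our nanobody should also appear on the knockout channel. Epitope damage would mainly threaten a negative result, while vesicle flattening would still leave us looking at vesicle-derived CD63. Bulk refractive index shifts would affect both channels and would not saturate.

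The knockout could also change vesicle composition, removing some partner protein along with CD63. For that to explain the result, a nanobody selected against the CD63 loop would have to miss cellular CD63 yet bind a different protein that disappears with it. That is possible, but much less likely than direct recognition. Free CD63 is also an unlikely explanation, because it is a four-pass membrane protein and soluble fragments should elute later than vesicles.

Mass transport and rebinding could distort rate constants, but the conclusion makes no kinetic claim. Size exclusion doesn't establish endosomal origin either, so I take exosomal in its usual working sense of the small-vesicle fraction.

I would go ahead with the reading as planned. If that pattern holds across the three preparations, I'd be quite confident that the nanobody recognises CD63 on these vesicles, with little risk that the surface or the comparison has produced the signal.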